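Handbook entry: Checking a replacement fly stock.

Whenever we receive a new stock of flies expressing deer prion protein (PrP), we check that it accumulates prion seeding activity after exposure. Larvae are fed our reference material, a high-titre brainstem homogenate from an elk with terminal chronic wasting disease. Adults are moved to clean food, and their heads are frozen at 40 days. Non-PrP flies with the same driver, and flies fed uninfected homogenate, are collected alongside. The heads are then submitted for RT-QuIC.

1. Check what the larvae ate. Head RT-QuIC gives false negatives after exposure to blood or blood fractions, which must be judged by PrP-dependent climbing decline and survival. It can also miss extremely dilute brain. This reference is concentrated brain tissue, which produces detectable seeding, so proceed with RT-QuIC as usual.
2. Homogenise equal numbers of heads from each vial, keeping vials separate. This makes inputs comparable and preserves biological replication.
3. Run replicate wells alongside a known positive seed and unseeded reactions. These reveal failed reagents and spontaneous aggregation, respectively.
4. Apply the laboratory's established fluorescence threshold and cutoff time. Choosing them after seeing the curves would bias the decision.
5. Examine the control flies. Those fed uninfected homogenate should be negative. The exposed non-PrP flies should also be negative, since a signal there suggests leftover inoculum or contamination.
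6. Accept the stock if exposed PrP flies show seeding and all controls behave. Otherwise, check the reagents, inoculum and PrP expression, then repeat. Climbing tests are unnecessary here because the plate directly measures the property being checked.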